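About 400 µm into an anaesthetised adult rat's sensory cortex, slow brain waves flip polarity. In two-week-old pups they flip roughly twice as deep, because the middle layers' currents are immature. Scaling the adult landmark down for a smaller brain only worsens the miss.

Adjusting a borrowed number for size leaves its other assumptions intact, so the prediction stays too near its origin.

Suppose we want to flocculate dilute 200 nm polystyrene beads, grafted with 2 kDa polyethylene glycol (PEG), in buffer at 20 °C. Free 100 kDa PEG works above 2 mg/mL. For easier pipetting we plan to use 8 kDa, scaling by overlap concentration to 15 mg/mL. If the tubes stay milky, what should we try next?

Here the long chain is the adult rat, and the scaling is the adjustment for size. The estimate will stay too close to the long chain's small dose, tempting us to abandon a usable polymer.

Try much more of it. With these beads, 2–8 kDa PEG takes 40–50 times the long-chain mass concentration, putting onset near 80–100 mg/mL. Small coils may penetrate the coating, though that is untested, and the factor rests on limited evidence. Prepare a 300 mg/mL stock and run 0, 40, 60, 80, 100, 125 and 150 mg/mL. Watch for rapid separation and sediment, then refine around the first positive tube.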